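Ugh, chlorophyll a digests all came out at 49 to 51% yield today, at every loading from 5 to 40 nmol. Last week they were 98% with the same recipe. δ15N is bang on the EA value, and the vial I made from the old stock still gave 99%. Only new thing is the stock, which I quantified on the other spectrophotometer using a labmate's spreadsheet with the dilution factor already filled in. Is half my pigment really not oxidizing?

Almost certainly not. Your new stock is very likely half as concentrated as the spreadsheet says. The old stock still gives 99%, which clears the reagent, autoclave and nitrate measurement. Incomplete oxidation would also be unlikely to hold at 50% over an eightfold loading range while leaving δ15N untouched.

I'd look for the factor of two in this order:

- The prefilled dilution factor is the obvious suspect. If you diluted tenfold and the sheet assumes twentyfold, you get exactly this result. Enter what you actually did, and check that the formula doesn't apply a further dilution.
- The path length may be wrong. If the sheet or instrument corrects for a 5 mm cell and you used 10 mm, the reported concentration doubles.
- The extinction coefficient may belong to another pigment, solvent or wavelength. A value for chlorophyll b or pheophytin a would substantially overstate your concentration.

The quickest check is to recalculate by hand from the raw absorbance. In 90% acetone with a 1 cm cell, subtract the 750 nm reading from the 664 nm reading, divide by 87.7 to get g/L, and multiply by your own dilution factor. Then convert using 893.5 g/mol and four nitrogens per molecule. An absorbance of 0.50 corresponds to about 6.4 µM chlorophyll, or 25.5 µM N, in the cuvette.

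If the arithmetic holds up, make fresh dilutions of both stocks and read them on your usual spectrophotometer, aiming for absorbances of 0.2 to 0.8. Reading those same solutions on the other instrument will separate an instrument problem from a slip in the original dilution.

Once you've confirmed the concentration independently, relabel the stock and recalculate today's yields, which should land at about 98 to 102%. There's no need to repeat the digests. Just redo any blank correction that used nominal amounts, since your real loadings would have been 2.5 to 20 nmol.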